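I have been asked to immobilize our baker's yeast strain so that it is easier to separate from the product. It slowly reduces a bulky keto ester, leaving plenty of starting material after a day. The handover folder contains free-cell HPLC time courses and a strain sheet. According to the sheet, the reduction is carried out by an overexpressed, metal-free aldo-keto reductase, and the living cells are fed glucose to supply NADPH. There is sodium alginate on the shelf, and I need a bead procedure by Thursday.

Conversion by entrapped cells can depend on the ion that sets the gel. The case I remember is Candida parapsilosis running on isopropanol, where fresh zinc beads can outperform calcium on slow ketones. That yeast has a zinc reductase that also recycles its own cofactor, so viability may hardly matter, although this explanation is unproven.

Does any of that apply to me? My substrate is slow, but my enzyme has no zinc site to support. Its NADPH comes from glucose metabolism, which a long soak in concentrated zinc salt could damage. Ordinary calcium alginate is the sensible choice.

I'll mix the cells into cooled alginate at about 1.3% final concentration, drip the mixture into chilled 2% w/v calcium chloride, and aim for beads 1.5–2 mm across. Once they are cured and washed, they can go into our usual glucose medium.

Beside them I'll run free cells with the same biomass and keto ester concentration. Samples at 2, 4, 8 and 24 hours, plus a final chiral analysis, will show whether entrapment costs any rate or selectivity.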